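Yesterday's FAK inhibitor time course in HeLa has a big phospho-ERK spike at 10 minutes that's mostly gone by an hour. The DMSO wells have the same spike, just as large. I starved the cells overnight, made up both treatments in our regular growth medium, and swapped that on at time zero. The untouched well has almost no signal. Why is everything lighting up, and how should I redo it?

The spike is almost certainly from the serum in your growth medium. Starved HeLa cells respond strongly to its growth factors, with phospho-ERK peaking at around 5 to 15 minutes and then fading. The medium swap can add a little through shear and temperature change. That explains the matching DMSO wells and the quiet untouched well, and such a strong stimulus could easily hide an inhibitor effect.

I'd redo it without changing the medium at time zero:

1. Starve overnight as before, in a known volume, aiming for 70 to 80% confluence at treatment.
2. Make up the inhibitor and DMSO at 10 times final concentration in warm, equilibrated starvation medium. Match final DMSO at 0.1% or less.
3. Add 200 µL to 1.8 mL in each well of a six-well plate, rock gently once and return it promptly to the incubator.
4. Collect at 0, 10, 30 and 60 minutes, with matched DMSO each time. Use one plate per time point so harvesting doesn't disturb later wells.
5. Include an untouched well, plus one given 10% serum for 10 minutes as a positive control.
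6. Rinse quickly with ice-cold PBS and lyse on ice with protease and phosphatase inhibitors. Blot FAK pY397 and total FAK alongside phospho and total ERK to confirm that the drug worked.

The DMSO wells should now stay nearly flat. If they still spike, compare with adding starvation medium alone. A response there points to handling, while a response only with DMSO means you should lower its concentration or try fresh stock.

Your starved baseline is already almost blank, though, so you will have little room to see a decrease. If the question is whether ERK activation needs FAK, pretreat for an hour as above, then add a submaximal stimulus, such as 1% serum or about 1 ng/mL EGF. For adhesion signalling specifically, replating pretreated, suspended cells onto fibronectin in serum-free medium is the better test.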